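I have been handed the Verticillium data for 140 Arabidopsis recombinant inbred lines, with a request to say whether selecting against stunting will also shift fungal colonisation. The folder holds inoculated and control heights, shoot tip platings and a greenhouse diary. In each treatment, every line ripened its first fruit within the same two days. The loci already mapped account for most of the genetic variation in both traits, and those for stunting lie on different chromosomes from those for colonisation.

I will advise selecting for each trait separately and expecting little change in colonisation from selection on height. Separate loci would be poor grounds for that forecast if the lines developed at different speeds. Slow lines can be both more stunted and less colonised, so the healthiest-looking ones tend to carry more fungus. These lines all ripened within two days, however, which leaves development time almost no room to connect the traits. I will confirm the forecast with an ordinary scatter plot and correlation of line means, then send my answer.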